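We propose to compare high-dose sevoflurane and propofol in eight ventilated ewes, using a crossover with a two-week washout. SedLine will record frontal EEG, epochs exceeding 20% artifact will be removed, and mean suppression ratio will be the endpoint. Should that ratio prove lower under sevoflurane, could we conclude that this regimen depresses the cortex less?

My concern is that your filter may respond to the very thing you are comparing. As a signal fades toward nothing, automated screening can start rejecting it, possibly because noise dominates. If this happens more in one arm, the screening creates a difference of its own.

You could lose the flattest sevoflurane epochs while keeping their propofol counterparts, so sevoflurane would look gentler even at equal suppression.

I suspect that direction only because of limited experience in dogs, and sheep may differ. SedLine sometimes marks a still dog's suppressed EEG as artifact. At peak suppression, artifact averages well above waking values under sevoflurane but below them under propofol and isoflurane, for no known reason. Low artifact is consequently no evidence of lighter anesthesia.

Before drawing your conclusion, please review flagged epochs against the raw trace, suppression ratio and muscle activity. Keep those that are nearly flat with quiet muscles and acceptable impedance. State how much each arm loses, and show whether the drug difference survives with the cutoff removed.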